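Things described as inactive often retain some activity, and high abundance or sensitive detection can make the remainder look like the real signal.

Consider an RNA editor designed to respond to illumination. Darkness withholds only its targeting, while the overexpressed, hyperactive enzyme goes on modifying the reporter unguided. Reporter output therefore overstates how much editing is under the experimenter's control.

The Ai65F mouse shows a similar pattern, though its cause is unknown. A stop cassette should keep its fluorescent gene silent until a recombinase removes it, but certain visceral blood vessels are labelled regardless. They recur from animal to animal, so replication only makes the false signal more persuasive.

**Worked case**

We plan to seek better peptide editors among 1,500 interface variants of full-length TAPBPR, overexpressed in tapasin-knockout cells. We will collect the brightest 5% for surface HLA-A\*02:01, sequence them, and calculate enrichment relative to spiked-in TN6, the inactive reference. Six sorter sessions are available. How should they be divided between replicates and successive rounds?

Any allocation presumes that the disabled reference is a true zero. If it is active, the error repeats in every run. TN6 corresponds to the unlit editor or the unrecombined reporter, and its cells may reach the bright gate along with other poor editors. Replicates would then agree on a ranking that says little about editing, and extra rounds would reinforce it.

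This library format has that problem. TN6 loses binding to folded MHC-I, but with the native transmembrane domain and tail it rescues roughly as wild type does, probably by chaperoning nascent molecules. Subtracting background cannot repair selection for the wrong activity.

Before booking sorts, fuse the wild-type and TN6 luminal domains to the HLA-G transmembrane domain, allowing them to reach the surface. Compare both formats using (mutant − vector)/(wild type − vector), expecting TN6 to fall from high to near zero. Once it does, build the library as chimeras and use the sessions for, say, three independent replicates of two rounds, leaving time to confirm hits by peptide exchange with purified ectodomains.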